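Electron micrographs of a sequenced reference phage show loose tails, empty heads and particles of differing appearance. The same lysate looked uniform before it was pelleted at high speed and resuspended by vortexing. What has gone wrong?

The preparation has most likely damaged the particles. Hard pelleting crushes phages together, and vortexing shears off tails and can trigger DNA release, leaving empty heads and fragments that look like different types. Since the same lysate was uniform beforehand, contamination is unlikely.

For the next attempt:

1. Go back to the unspun lysate. At around 10^9 to 10^10 PFU/mL or higher, it can often go straight onto a glow-discharged grid, with a couple of water rinses before staining.
2. If it needs concentrating, spin at about 20,000 × g for an hour at 4°C.
3. Cover the pellet with SM buffer and leave it overnight in the fridge, then mix by gentle flicking or with a wide-bore tip. Keep magnesium in the buffer, since plain water or EDTA destabilizes many phage heads.

To confirm the cause, stain the original and pelleted samples side by side, and compare total PFU, allowing for the change in volume. Broken particles and poor recovery in only the pelleted sample point to handling. If both now look damaged, try fresh stain and a fresh lysate.

Should gentle pelleting still break them, use a 100 kDa centrifugal filter at low speed, without letting it run dry. A few empty heads are normal even in good preparations, so just measure the intact particles.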